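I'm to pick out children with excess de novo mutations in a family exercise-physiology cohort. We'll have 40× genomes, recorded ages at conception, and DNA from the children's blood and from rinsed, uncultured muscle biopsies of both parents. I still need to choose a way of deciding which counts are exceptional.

Older parents will raise counts, but I have the ages to adjust for that.

I'm treating absence from a specimen as absence from the parent, which goes wrong if one cell lineage has lost DNA and overrun the specimen. With parental blood, a deletion clone can thus disguise a region's inherited variants as hypermutation.

That needs the clone to supply most of the parent's DNA. Mine comes from muscle, where blood cells contribute little, so a haplotype lost from blood would still be read.

I'll proceed normally, fitting an identity-link negative binomial regression on both parents' ages. For N trios, I'll test studentized residuals against t with N − 3 degrees of freedom at P < 0.05/N, then use phasing and allele fractions to separate germline from postzygotic excesses.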